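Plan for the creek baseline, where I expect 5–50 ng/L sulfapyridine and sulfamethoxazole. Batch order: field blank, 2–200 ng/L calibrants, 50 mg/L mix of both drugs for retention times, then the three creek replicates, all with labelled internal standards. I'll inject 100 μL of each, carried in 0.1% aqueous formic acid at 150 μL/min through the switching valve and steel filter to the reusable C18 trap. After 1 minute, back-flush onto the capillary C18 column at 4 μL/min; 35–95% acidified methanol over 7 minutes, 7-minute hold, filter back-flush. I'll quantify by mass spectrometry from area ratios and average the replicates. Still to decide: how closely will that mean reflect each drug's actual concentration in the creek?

The mass spectrometer responds to all the drug reaching it, whichever injection supplied it. The retention mix, at 50 mg/L, is one to ten million times more concentrated than the expected creek water. It delivers 5 μg of each drug immediately before samples containing only 0.5–5 pg.

Residue in the valve, filter, trap or column could therefore matter. Carryover of just one part per million would add 50 ng/L, and a rough, otherwise respectable 0.01% would add 5,000 ng/L. These fairly polar drugs wash out reasonably well, but one gradient and back-flush are very unlikely to clear them sufficiently. Labelled standards correct for recovery and ion suppression, but cannot correct for extra unlabelled drug. The field blank runs too early to reveal it. Even drug-free creek water would show convincing peaks at the correct retention times, probably declining across the replicates.

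The mean will most likely overestimate both drugs severely, possibly by orders of magnitude. The mix should be dropped, since the calibrants and labelled standards already supply retention times. A blank should follow the top calibrant and read well below 2 ng/L before creek samples run. If the mix has already been injected, the system needs cleaning until blanks pass, followed by fresh creek aliquots.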